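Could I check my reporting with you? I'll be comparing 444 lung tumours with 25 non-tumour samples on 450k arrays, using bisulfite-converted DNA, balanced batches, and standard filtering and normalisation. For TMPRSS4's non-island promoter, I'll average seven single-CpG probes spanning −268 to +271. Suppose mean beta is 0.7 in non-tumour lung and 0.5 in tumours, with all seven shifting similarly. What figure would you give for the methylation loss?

Beta approximates the methylated fraction, so going from 0.7 to 0.5 is an absolute drop of 0.20. Relative to the non-tumour level, that's 0.2 divided by 0.7, or about 29%.

Could the probes be creating that difference? A variant under a probe or cross-hybridisation can distort an individual CpG, but it would have to push all seven, spread over about 540 bases, the same way by a similar amount, and do so differently in tumours. That's very unlikely after standard filtering. Both groups also share the same probe chemistry, your batches are balanced, and these betas are well away from the compressed ends of the scale. I'd take the shift as real.

The absolute difference is the conventional figure, and giving it in percentage points avoids confusion with the relative one. I'd write: “Mean methylation across seven TMPRSS4 promoter CpGs was 20 percentage points lower in tumours than in non-tumour lung (mean beta 0.50 versus 0.70; Δβ = −0.20; n = 444 and 25).”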